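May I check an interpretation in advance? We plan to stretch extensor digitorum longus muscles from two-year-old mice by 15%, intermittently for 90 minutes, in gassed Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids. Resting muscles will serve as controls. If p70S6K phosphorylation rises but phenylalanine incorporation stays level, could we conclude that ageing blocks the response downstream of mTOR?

You would be diagnosing a defect from something that cells failed to do in a stripped-down solution. Cells that lack materials can look just like cells that lack the ability. Healthy retinal pigment cells, for example, show no nitric oxide response to red light in unfuelled buffer, yet do respond with pyruvate, possibly because of its role in respiration. Your bath contains fuel, but may fall short in something else, and you would attribute the shortfall to age.

So no, you couldn't. Ordinary mouse muscle can give that very pattern in your buffer, with mTOR activated by stretch and synthesis not detectably increased. The phosphorylation doesn't show that the bath supports extra translation. Use high-glucose DMEM, in which both responses occur, and replace it every 30 minutes. Include young adult muscles, and measure both endpoints in DMEM for both ages. Only if stretch raises incorporation in the young muscles does a flat result in the old ones become informative.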